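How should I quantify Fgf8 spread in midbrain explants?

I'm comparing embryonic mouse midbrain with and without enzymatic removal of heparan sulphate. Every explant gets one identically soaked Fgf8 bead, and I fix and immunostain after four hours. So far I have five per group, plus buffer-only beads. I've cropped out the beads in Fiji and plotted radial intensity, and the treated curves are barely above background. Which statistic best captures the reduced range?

Each curve arises from a finite store of protein feeding the tissue over four hours, while the tissue also acts on that store. Without heparan sulphate, a bead can lose something like half its signal within hours while control beads stay bright. The gradient may exceed the control early and then collapse, so your curves need not mean reduced range. You mainly need the cropped pixels and some earlier samples.

1. Run both groups side by side, fixing at one, two and four hours.

2. Quantify a narrow band just within every bead's outline. If pixels saturate, take an extra, shorter exposure with common settings.

3. Separately quantify 10 µm tissue rings to roughly 200 µm. Correct bead and ring values with the corresponding buffer-bead backgrounds, then scale to a single reference, such as the one-hour controls' average first ring.

4. Integrate each profile and pick a decay model by its residuals. An exponential is straight on semilog axes. A power law follows log I = a + b log d, where I is intensity and d is micrometres from the bead edge. Here b describes decay and a estimates log intensity at 1 µm.

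5. Before testing gradients, analyse bead signal by two-way ANOVA for treatment and time, with confidence intervals. See whether the intercepts agree, but treat them only as an indirect check.

6. Read area and slope differences as tissue effects where beads match. Otherwise, report the depletion and rely on earlier, matched times. Normalising to final bead brightness is unvalidated, because earlier output also shaped the curve. With nothing but a depleted endpoint, say that the two effects cannot be disentangled.

7. Reserve "steady state" for groups whose consecutive profiles agree.

This rests on limited evidence from one ligand in forebrain, and not every perturbation depletes beads, so check the timing yourself. Any depletion could reflect quicker release or poorer stability, and it may not explain your whole loss.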